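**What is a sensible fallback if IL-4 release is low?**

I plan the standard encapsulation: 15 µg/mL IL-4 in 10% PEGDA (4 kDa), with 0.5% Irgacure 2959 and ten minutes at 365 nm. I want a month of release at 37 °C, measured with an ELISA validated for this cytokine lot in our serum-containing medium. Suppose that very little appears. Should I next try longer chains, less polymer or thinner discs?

**Best answer**

Many would suspect serum interference in the assay, but your validation covers that.

All three of your fallbacks leave one thing unchanged, which is that a very dilute ingredient sits in the mixture while it reacts. Where a processing step destroys a roughly limited amount, the percentage lost climbs as the loading falls. That is how a method can become standard with model proteins at mg/mL and still fail at µg/mL.

In your case, radicals probably damage the IL-4 or graft it onto the PEG, although the mechanism is unproven. Detectable release below 2% is the expected outcome of this recipe. It resembles trapping by a tight mesh, so you could spend months easing the diffusion of protein that is no longer available to diffuse.

Change the order of operations, preferably before your first attempt: cure, wash, and only then add cytokine. Keep your polymer and initiator, leave out the IL-4, and include 5% 3-sulfopropyl acrylate potassium salt (SPAK). Its negative charge extends IL-4 release to weeks. Wash each 100 µL gel in 5 mL PBS at 37 °C for five days, sterilise it, and rinse three times. Incubate it in 500 µL of 2 µg/mL IL-4 for 24 hours at 37 °C, saving the liquid to measure uptake. From there, adjust the soak concentration for dose and the SPAK content for duration.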